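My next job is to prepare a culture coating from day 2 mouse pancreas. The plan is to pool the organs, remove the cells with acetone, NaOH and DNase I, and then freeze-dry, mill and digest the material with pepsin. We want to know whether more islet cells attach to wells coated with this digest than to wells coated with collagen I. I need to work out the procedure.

The age and the reagents make me pause. Newborn mouse pancreas collapses in this sequence, and its basement membranes lose continuity. If I needed an intact scaffold, I would first crosslink it for 5 minutes in 5 mM EDC in 0.1 M MES, pH 4.7.

But this material is going into a mill. Any architecture I saved would be ground away, and added crosslinks could make the powder harder to digest. Collagen and laminin remain after cell removal without EDC, so the ordinary preparation suits my purpose.

1. I will trim away neighboring tissue and pool the pancreata, saving a native piece as a staining reference.
2. I will soak the pool in acetone for 2 hours, with fresh solvent at the halfway point, and rinse it with water.
3. I will move it into 10 mM NaOH until it is transparent, which should take about 20 minutes, and rinse again.
4. I will incubate it with 500 U of DNase I at 37°C for 2 hours, then rinse.
5. I will wash it for three days in PBS with antibiotics, and stain a sample for nuclei and E-cadherin to confirm cell removal. A flattened appearance will be no reason to reject the batch.
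6. I will rinse out the salts, freeze-dry the material and mill it.
7. I will stir the powder with pepsin in dilute hydrochloric acid until it disperses, working aseptically, and then neutralize it on ice.
8. I will coat wells with the digest or collagen I at matched protein concentrations, seed equal numbers of cells, and count those attached after identical incubations and washes.

Nothing in that readout depends on the original shape of the organ. I will go ahead without crosslinking.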